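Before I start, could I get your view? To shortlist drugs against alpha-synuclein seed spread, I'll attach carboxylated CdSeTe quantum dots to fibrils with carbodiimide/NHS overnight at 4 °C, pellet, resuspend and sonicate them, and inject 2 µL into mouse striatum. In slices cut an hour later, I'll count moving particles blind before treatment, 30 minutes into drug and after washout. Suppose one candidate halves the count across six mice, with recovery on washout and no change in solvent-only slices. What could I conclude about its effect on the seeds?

The obvious reading is that the drug reversibly inhibits movement of the fibrils. Each slice is its own baseline, the counting is blind, and steady solvent controls plus recovery on washout argue against bleaching or dying tissue.

What could undo that is the label. If the dots or the coupling chemistry stopped the fibrils from seeding, would you be tracking the wrong thing? Coupling mainly modifies exposed lysines along the fibril surface, whereas templated growth happens at the ends, and you sonicate afterwards, which creates fresh ends. Some loss of potency is possible, but I wouldn't expect complete inactivation.

More to the point, your readout doesn't depend on seeding. Over these first couple of hours, you're watching injected material being carried, most likely in vesicles, well before appreciable new aggregation. To mislead you, the label would have to send fibrils into a different transport system with a different drug sensitivity. It might alter how many get taken up, but that largely happens before you add the drug and is shared by all three counts. Once a fibril is inside a vesicle, the motors on the outside should move it whether or not it's a good template.

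So the obvious reading holds. The candidate reversibly cuts the number of moving seeds by about half, possibly by acting on transport machinery shared with other cargo. That earns it a place on your shortlist for testing against the longer-term spread of pathology.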